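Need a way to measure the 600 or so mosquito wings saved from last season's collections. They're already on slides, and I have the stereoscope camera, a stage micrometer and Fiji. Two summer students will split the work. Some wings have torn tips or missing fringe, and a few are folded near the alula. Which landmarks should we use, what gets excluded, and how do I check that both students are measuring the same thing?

Measure a straight line from the alular notch to the wing apex, excluding the fringe. This is the standard wing length, and missing fringe doesn't affect it.

1. Exclude wings if either landmark is torn or hidden, or a fold crosses or shortens the line. A folded alula is fine if the notch is clear and flat. Use one wing per mosquito, substituting the other if damaged, and log exclusions by collection.
2. Photograph everything at one fixed zoom and resolution, including the micrometer each session. In Fiji, use Set Scale and the straight line tool, saving each line in the ROI Manager for later checking.
3. Train both students together on ten wings and make an annotated reference image.
4. Have each independently photograph and measure the same 30 wings twice, blind to earlier values. Plot their differences against their means, since correlation hides consistent bias. Reasonable targets are an average difference below 1% and nearly all pairs within 2 to 3%. If they miss, compare saved lines and repeat.
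5. Split the rest randomly within each site, date and species, with 10% overlap checked weekly for drift.

If damage excludes more than about a tenth, measure between two clear vein junctions and predict length using a regression from intact wings of that species. Flag those values as estimates.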